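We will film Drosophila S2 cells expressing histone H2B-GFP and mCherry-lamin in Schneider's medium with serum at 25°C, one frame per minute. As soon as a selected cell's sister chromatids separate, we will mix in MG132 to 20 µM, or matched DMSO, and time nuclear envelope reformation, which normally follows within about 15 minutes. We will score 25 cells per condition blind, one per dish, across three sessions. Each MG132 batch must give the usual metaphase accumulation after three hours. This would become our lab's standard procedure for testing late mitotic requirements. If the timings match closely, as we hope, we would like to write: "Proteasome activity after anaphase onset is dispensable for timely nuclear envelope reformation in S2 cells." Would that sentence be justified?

The sentence requires that proteasomes were actually inhibited between chromatid separation and envelope reformation, so each part of the procedure must be tested against that requirement.

DMSO, mixing and illumination can each disturb mitosis, but both arms share them, and the normal 15-minute interval provides a benchmark. The tagged histone and lamin are also common to both. MG132 inhibits some calpains and cathepsins as well as the proteasome, which would complicate a delay but is unlikely to manufacture a close match. Blind scoring of 25 independent cells per arm at one-minute intervals should reveal a shift of a few minutes.

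MG132 also takes time to work. It must disperse through serum-containing medium, enter the cell and occupy enough proteasome sites to stop degradation. Separation may be noticed up to a minute late, and mixing adds further delay. Meanwhile, any proteolysis needed for reformation, such as destruction of the remaining mitotic cyclins, could be completed in the first few minutes of anaphase. A lag of five minutes would consume a third of the whole interval and possibly all of the relevant part.

The batch test does not exclude this. Metaphase accumulation after three hours would look much the same whether inhibition took one minute or thirty. Matching timings could therefore arise either because proteolysis is dispensable or because it finished before the drug acted, and a standard procedure would carry that ambiguity into every later experiment.

The sentence would not be justified as the design stands. A match would show only that adding 20 µM MG132 at anaphase onset did not detectably delay reformation. Before adopting the procedure, film a fluorescent proteasome substrate that is still being degraded in anaphase, such as tagged cyclin B, under identical addition conditions. Claim dispensability only if its decline stops within a minute or two, relative to DMSO, while reformation remains on time.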